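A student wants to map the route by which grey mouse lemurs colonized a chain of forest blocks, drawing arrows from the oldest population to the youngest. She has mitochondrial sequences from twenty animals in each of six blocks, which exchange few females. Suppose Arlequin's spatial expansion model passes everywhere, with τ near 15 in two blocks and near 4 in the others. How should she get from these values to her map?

**Question 1. Do the passing fits justify arrows from high τ to low τ?**

No. In strongly structured grey mouse lemurs with two nonzero mismatch peaks, this model passes despite reproducing just one. It allows a single expansion peak besides the one at zero, and τ follows whichever dominates locally. Severalfold differences in date can therefore appear without recording an order of arrival.

**Question 2. What should she examine first?**

She should draw each fitted curve over its observed histogram, for all polymorphic blocks and for the pooled sample. The warning sign is a nonzero peak that the pooled fit misses and that also occurs within blocks. She needs both views, because individual blocks are ragged and pooling adds differences between blocks.

**Question 3. What changes if she finds such a peak?**

Before interpreting τ, she should simulate two successive expansions, timed from her peaks, and compare the curves visually. A match makes that history plausible, while leaving secondary contact between old lineages open. Her map should report both peaks, mark which one τ follows in each block, and omit the arrows.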